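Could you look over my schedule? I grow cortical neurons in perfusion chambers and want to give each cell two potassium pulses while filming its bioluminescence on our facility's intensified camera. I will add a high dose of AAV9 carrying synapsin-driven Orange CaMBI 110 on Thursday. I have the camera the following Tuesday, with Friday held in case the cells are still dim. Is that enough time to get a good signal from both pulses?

Both bookings are probably too late, so ask for Monday, which is day 4. Overexpressed Orange CaMBI 110 clumps into fluorescent puncta, and those cells emit little light and will report neither pulse, whatever the camera. Clumping can be widespread by day 5. For Friday's backup, transduce fresh chambers on Monday.

This timing has thin support, so inspect fluorescence closely each day from Sunday. If the glow is weak, wait only when cells look faint and uniform. If they are spotted, start again with earlier imaging or less virus. Exclude spotted cells before viewing responses, and report their share.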